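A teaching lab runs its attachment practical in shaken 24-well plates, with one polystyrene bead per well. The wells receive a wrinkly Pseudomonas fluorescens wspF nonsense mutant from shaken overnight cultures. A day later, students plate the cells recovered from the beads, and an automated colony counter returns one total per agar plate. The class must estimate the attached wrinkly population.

**Why might the counter's total mislead?**

It includes smooth descendants, which can become common within two days and occupy beads too. They might make up around a third of colonies, although evidence is sparse and the class must check its own.

**What should the students measure?**

They should plate dispersed samples of both inoculum and harvest, classify colonies by eye, and calculate smooth / (smooth + wrinkly) for each. Comparing the two reveals when smooth cells built up.

**How should they correct the estimate?**

They should multiply total colony-forming units per bead by one minus that bead's smooth fraction.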